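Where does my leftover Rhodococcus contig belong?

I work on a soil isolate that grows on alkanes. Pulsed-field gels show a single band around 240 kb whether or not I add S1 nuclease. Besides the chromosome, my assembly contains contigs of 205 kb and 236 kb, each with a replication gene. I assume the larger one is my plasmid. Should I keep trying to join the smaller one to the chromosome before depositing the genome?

Make a probe unique to each contig and hybridize each to a blot of both lanes that includes the wells. Check first that the probes do not cross-hybridize.

Your band establishes only a minimum of one plasmid. A large circle may remain in the well until S1 opens it, then run alongside a similarly sized plasmid that was already visible. In that case, one probe will mark the untreated well and the treated band, while the other marks the band both times. The different contig lengths do not exclude this, since linear plasmids can assemble short, possibly through loss of terminal repeats.

Signal at the band in both lanes would not prove linearity, as some circles migrate without S1. For each candidate, digest with a single cutter whose site is well inside the contig. Expect one full-length product from a circle and two shorter products from a linear molecule, although your probe may see just one. Confirm circles by outward PCR and junction sequencing, and account for both contigs before you deposit anything.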